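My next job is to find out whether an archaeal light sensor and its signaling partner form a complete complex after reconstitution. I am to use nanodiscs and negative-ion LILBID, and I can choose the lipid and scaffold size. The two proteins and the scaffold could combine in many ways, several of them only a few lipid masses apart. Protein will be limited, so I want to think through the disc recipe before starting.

With species that close, lipid left on the ions could blur the answer. My instinct is to use neutral phosphatidylcholine and avoid anything anionic, but that instinct is wrong for these spectra. Judging from empty-disc peak widths, phosphatidylglycerol is no stickier at matched chains. The dioleoyl pair are equal, and dimyristoyl phosphatidylglycerol (DMPG) leaves about half as much on the scaffold as its choline counterpart. Smaller discs shed a little more, though my complex has to fit.

If the gain extends to this sensor, as I expect from the way DMPG sharpens proteorhodopsin peaks, I should be able to separate more of the combinations. A small pilot spectrum will tell me. I will check the discs by size exclusion first and keep the laser energy constant between samples. I will also list the predicted masses, since near coincidences will need isotope labeling or a different scaffold mass.

The lipid itself can change oligomerization, so I need to confirm the light response and check assembly independently by crosslinking. I will start with DMPG and fall back on phosphatidylcholine only if the complex requires it.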